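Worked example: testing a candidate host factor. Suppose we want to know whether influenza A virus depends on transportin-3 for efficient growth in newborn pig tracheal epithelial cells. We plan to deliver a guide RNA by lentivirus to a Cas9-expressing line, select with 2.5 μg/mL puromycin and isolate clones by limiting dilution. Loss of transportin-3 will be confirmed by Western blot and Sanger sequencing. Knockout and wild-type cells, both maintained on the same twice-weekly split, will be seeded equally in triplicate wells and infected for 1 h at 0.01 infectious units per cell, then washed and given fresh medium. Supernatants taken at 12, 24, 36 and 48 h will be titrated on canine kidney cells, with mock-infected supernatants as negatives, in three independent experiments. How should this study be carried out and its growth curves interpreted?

My first question is whether the knockout could yield less virus simply because its cells are unwell. Transportin-3 imports splicing factors, so a fitness cost is conceivable. However, these clones must grow out from single cells and then keep up with the wild type's twice-weekly split, which argues against serious sickness. With equal seeding, a rough 10–20% shortfall in viable cells would cost about 0.1 log of yield. That could muddy a marginal difference, but it is a poor explanation for a tenfold one. Counting viable cells in spare wells at infection and in mock wells at 48 h would cover it.

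I also wonder about clonal quirks or off-target edits, since I am comparing single-cell descendants with a population. Such differences can shift titers severalfold, but are unlikely to recur across independent clones and should not be corrected by restoring transportin-3. I would therefore keep two or three verified clones, use the Cas9 parent as the wild type, and re-express a guide-resistant copy in one clone.

I would run the study as planned, using the same influenza infection medium for both lines, including tolerated TPCK-trypsin if the strain needs it for multicycle growth. I would keep sampling volumes equal and compare log titers over time across the three experiments. If transportin-3 is needed, I expect the knockout curve to lag, with the clearest gap around 24–36 h and perhaps some narrowing by 48 h as the wild type exhausts its cells. I would read consistently lower titers, especially if rescued, as showing that transportin-3 supports efficient influenza growth in these cells, while leaving open which step it affects and whether it acts directly. Overlapping curves would mean it is largely dispensable under these conditions.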